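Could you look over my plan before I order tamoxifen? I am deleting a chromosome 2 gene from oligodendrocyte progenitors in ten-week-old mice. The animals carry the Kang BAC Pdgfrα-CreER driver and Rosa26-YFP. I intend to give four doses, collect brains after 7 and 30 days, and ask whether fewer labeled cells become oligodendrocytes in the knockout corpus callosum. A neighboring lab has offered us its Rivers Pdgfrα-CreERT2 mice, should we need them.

Your reporter is Rosa26-YFP, with which the Kang driver labels the progenitor lineage specifically. The concern about widespread, uninterpretable labeling arises when Kang is combined with Tau-mGFP, which your mice do not carry. Changing to Rivers would only cut recombination from about nine progenitors in ten to about half, diluting any phenotype.

Go ahead with your four doses and both collection dates. Stain for YFP, PDGFRα and CC1, verify deletion and comparable initial labeling as usual, and compare the proportion of YFP-positive cells expressing CC1 between genotypes.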